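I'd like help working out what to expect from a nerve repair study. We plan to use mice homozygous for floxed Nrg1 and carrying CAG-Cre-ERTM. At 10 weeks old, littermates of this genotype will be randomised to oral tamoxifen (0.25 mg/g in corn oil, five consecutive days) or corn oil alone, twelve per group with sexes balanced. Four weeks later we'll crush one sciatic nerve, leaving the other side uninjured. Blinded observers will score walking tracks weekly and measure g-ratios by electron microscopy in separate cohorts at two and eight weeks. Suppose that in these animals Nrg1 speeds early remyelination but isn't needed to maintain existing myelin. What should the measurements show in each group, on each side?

Both groups carry CAG-Cre-ERTM, which can recombine without tamoxifen, so your oil controls may lose some Nrg1. To erase the comparison, though, leakage would need to delete both alleles in a substantial share of the relevant neurons or Schwann cells. Limited mosaic deletion is much likelier, and would only slightly narrow the difference from five tamoxifen doses. Measuring recombination in ganglia and spinal cord at harvest will show the separation.

Tamoxifen itself could influence repair, but four weeks allows most of it to clear, making a drug effect large enough to mimic Nrg1 loss unlikely.

I would expect uninjured nerves to look alike in both groups at both times, with g-ratios of roughly 0.6–0.7. At two weeks, crushed nerves should have thin myelin in both groups, but tamoxifen-treated mice should have higher g-ratios and more axons still lacking myelin. Count those separately, since g-ratios of myelinated fibres miss them. Injured-side walking scores should fall similarly, then recover over roughly three to four weeks in controls and probably later after tamoxifen, while uninjured paws stay near normal. By eight weeks the gap should be narrowing, although it need not have closed, and regenerated myelin will probably remain thinner than on the uninjured side in both groups.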